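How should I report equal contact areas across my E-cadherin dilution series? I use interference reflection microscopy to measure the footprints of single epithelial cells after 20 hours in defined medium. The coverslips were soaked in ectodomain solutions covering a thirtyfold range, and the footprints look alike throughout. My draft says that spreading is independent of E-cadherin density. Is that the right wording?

That sentence could dismiss a real dependence. Even isolated cells can attach to glass, seemingly through proteins they release, which can conceal your coating's effect. Not every lab sees this, so image an uncoated coverslip too.

Then switch to gold nanodot arrays with several known spacings, roughly 30 to 140 nm. Crucially, cover the intervening glass with polyethylene glycol silane, and confirm that this layer alone holds virtually no cells at 20 hours. Orient E-cadherin on the dots through nickel-loaded thiol-nitrilotriacetic acid and a membrane-proximal His tag, and report area against spacing.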